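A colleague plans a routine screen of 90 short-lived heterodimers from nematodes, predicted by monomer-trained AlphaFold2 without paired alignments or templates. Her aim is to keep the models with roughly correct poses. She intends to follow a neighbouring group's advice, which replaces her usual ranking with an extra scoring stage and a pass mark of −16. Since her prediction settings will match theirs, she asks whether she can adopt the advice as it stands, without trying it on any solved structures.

The advice is to relax each model in Rosetta FastRelax, with backbone and side chains constrained to their starting positions and no ramping, and then filter on InterfaceAnalyzer's REF15 cross-interface binding energy. For a mixed collection of transient heterodimers predicted her way, this tells near-native poses from wrong ones better than either pTM or interface pLDDT.

She should adopt it, but she cannot skip the check. Labs do not all get the same result from this comparison, and it is unproven that a cutoff of −16 Rosetta units carries over to her proteins.

She should add 20–30 comparable complexes with experimental structures to her run and grade their models by CAPRI criteria. She should then calculate ROC AUCs for energy, interface area, pTM and interface pLDDT, resampling whole complexes to estimate uncertainty, and inspect which models fall at or below −16. The plan is approved with that addition. She will filter on energy, adjusting the cutoff as needed, unless a simpler score is clearly just as good.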